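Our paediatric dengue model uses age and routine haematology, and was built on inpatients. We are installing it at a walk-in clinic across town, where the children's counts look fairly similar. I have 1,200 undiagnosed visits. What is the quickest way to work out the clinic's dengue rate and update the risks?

**Best answer:** Inpatients and walk-ins probably differ even when they share a diagnosis. Estimators that use only scores, including expectation-maximisation, can magnify such differences into large prevalence errors. Simply averaging predictions is unreliable too, because it drifts towards the inpatient rate.

Get laboratory confirmation for consecutive eligible clinic children, irrespective of score. Roughly 100 will pin the rate to ±10 percentage points. Then add ln[π/(1 − π)] − ln[t/(1 − t)] to the model's log odds, where π is that rate and t is the training rate. Verify calibration against confirmed diagnoses.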